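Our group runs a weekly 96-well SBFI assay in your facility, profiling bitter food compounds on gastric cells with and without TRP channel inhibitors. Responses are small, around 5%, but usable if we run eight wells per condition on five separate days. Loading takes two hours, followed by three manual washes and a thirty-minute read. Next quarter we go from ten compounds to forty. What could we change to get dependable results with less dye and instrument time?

I would try ION Natrium Green-2 in half-area 96-well plates, and screen in two stages. It is brighter than SBFI and usually loads in an hour, while the smaller wells roughly halve the loading volume.

Start with 2 to 5 µM dye and 0.02% Pluronic. An extracellular quencher can replace the washes, which probably contribute much of your scatter. Because this dye is not ratiometric, normalise each well to its own baseline. First compare it with SBFI on two or three days, using vehicle, gramicidin and a few known actives, and choose on response relative to scatter.

Then screen all forty compounds without inhibitors at one nontoxic concentration, aiming for four wells on three days if the pilot supports that. This takes 480 test wells, against 1,600 at your present replication. Reserve inhibitors and concentration series for the hits, counting days as your independent replicates. Check your existing traces too, since a baseline and a short plateau read may replace the full thirty minutes.

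Titrate each inhibitor alone for a dose that leaves the baseline unchanged. In HGT-1 gastric cells, the TRPM5 blocker triphenylphosphine oxide at 500 µM can raise the SBFI signal as much as caffeine does, masking any block, though lower doses may not. Nicotine can lower resting sodium, and 9-phenanthrol overlaps SBFI's spectrum. For key hits, rely on TRPM4 or TRPM5 knockdown to assign the channel.

Include compound blanks without dye, because quinine and some polyphenols fluoresce, and quinine overlaps badly with SBFI. Check hits for quenching as well.

If the new dye is no better, keep SBFI with half-area plates and gentle automated washing. A membrane potential or calcium assay may give a larger screening signal, provided you confirm hits with sodium measurements.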